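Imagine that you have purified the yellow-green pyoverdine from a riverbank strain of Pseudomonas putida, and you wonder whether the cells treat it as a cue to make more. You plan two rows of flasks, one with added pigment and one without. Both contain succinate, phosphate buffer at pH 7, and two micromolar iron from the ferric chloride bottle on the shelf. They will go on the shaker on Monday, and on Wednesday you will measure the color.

That bottle may decide your answer. Cells get so little iron from it in this medium that your untreated row will pour out pigment. The treated row receives an iron carrier, makes less, and persuades you that pyoverdine inhibits its own synthesis.

Now use two micromolar fresh ferrous sulfate. You will object that it oxidizes, and it does. Yet it can keep those untreated cells repressed until Wednesday, with no chelator. The treated flasks may look much as before, but the control has dropped, and your conclusion reverses.

So pipette the pyoverdine first, at one to ten micromolar, to catch the iron before it precipitates. Then dissolve, filter and promptly add the ferrous salt, and inoculate lightly. Keep ferric rows for comparison. On Wednesday, divide supernatant absorbance at 400 nanometers by 0.019, using a one-centimeter cell, and subtract your micromolar dose.

Our evidence covers just one strain and medium, so check that your ferrous control grows and stays pale, and titrate the iron if it does not. And remember, a pale flask does not prove the iron stayed ferrous.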